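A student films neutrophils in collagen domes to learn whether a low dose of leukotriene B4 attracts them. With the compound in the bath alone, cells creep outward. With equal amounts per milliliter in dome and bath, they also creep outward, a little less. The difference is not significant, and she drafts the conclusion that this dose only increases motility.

**Does her conclusion follow?** No. Collagen might capture attractant, leaving more free in the bath. Both groups could then be following gradients, and subtraction would hide that.

**Which comparisons should she make?** She should compare outward velocity against attractant-free domes, expecting those near zero, and check that dosing only the dome sends cells inward. Equally dosed domes, compared with untreated ones, reveal the speed increase.

**Can she assume a standard drift?** No. Observations are few and the binding explanation is unconfirmed, so she should report the drift she measures.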